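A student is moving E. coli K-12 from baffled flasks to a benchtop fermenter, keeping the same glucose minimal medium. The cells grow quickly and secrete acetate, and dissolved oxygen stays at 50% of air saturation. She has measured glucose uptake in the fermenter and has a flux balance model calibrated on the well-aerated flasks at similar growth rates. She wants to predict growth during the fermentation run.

At steady state, ATP production equals consumption. Let P be the production the model infers from measured exchange rates, μ the growth rate and b the explicit biosynthetic cost. Calibration assigns the remainder to maintenance:

J = P − bμ = NGAM + GAM × μ.

Here NGAM is the constant cost and GAM the growth-associated cost. Rearranging gives the prediction:

μ = (P − NGAM)/(b + GAM).

Any overestimate of respiratory ATP yield thus enters both P and J, and largely cancels while cells respire as they did during calibration. Without oxygen, the inflated supply disappears but the charge remains. Maintenance must then be replaced, since fast aerobic growth gives J near 70 mmol/gDW/h, whereas anaerobic growth gives about 20, with little dependence on μ.

At 50% air saturation, her cells are still respiring, so the cancellation holds. She should keep both parameters, leave oxygen available, fix measured glucose uptake and maximize growth as usual. Because laboratories disagree somewhat about these costs, she should check the answer against her growth curve.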